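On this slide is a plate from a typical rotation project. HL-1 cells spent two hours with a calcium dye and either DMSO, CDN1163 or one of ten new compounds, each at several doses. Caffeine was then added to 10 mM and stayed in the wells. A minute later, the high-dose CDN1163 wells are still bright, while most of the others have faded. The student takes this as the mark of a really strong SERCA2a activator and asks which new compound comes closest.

Ask yourselves what makes a well fade. Caffeine keeps RyR2 open, so whatever SERCA pumps into the store escapes again. The signal falls mainly because the Na⁺/Ca²⁺ exchanger expels calcium. A well that stays bright is therefore clearing calcium slowly. CDN1163 can push half-decay from a few seconds towards a minute as the dose rises, yet other activators raise the peak with no such tail. Looking for the closest match would reward a probable side effect, and even CDN1163's peak may be inflated.

The student needs two numbers from every well. The first is the rise from baseline to peak, as a percentage of the mean rise in that plate's DMSO wells. The second is the time from the peak until half that rise has gone. Set aside doses that take more than about twice as long as DMSO, adjusting this rule of thumb to the replicates. Rank the rest by maximal amplitude and, where curves plateau, EC₅₀.

Exchanger inhibition remains an inference until it is measured directly. The slowing may also vary with dye and incubation, so check yours.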